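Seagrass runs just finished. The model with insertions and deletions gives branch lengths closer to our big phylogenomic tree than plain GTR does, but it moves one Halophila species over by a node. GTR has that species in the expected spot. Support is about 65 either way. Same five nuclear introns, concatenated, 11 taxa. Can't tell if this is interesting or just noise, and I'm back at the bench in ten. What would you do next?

It's most likely noise. A shift of one node at about 65 either way means neither model resolves that species, and if those are posterior probabilities, they're weaker still. I'd keep the phylogenomic placement as your working answer.

In your ten minutes, open the alignment and look at that Halophila and its neighbours. Check for a long gap, a messy repeat, or missing sequence entered as gaps, which an indel model can mistake for real deletions. Recode anything unsequenced as unknown.

Check the aligner too. Even with very similar sequences, ClustalW can merge unrelated bases into one column. A model that scores indels column by column then infers false histories, which can slightly worsen topology while branch lengths still improve. If that's your setup, favour GTR for topology. Other setups may differ, so realign with PRANK and see whether the move persists.

Later, run both models five more times, leaving out one intron each time. If the move depends on one intron, realign it or mask the doubtful stretch and rerun. If that intron is clean and strongly supports the move alone, consider paralogy, hybridisation or incomplete lineage sorting. I'd only get interested if several clean indels from different introns agreed. Otherwise, report the placement as unresolved by these data and move on.

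The branch lengths are the more promising result, but test them separately. Fix the topology to the phylogenomic one, pruned to your 11 taxa, estimate lengths under both models, and compare them after scaling each tree to the same total length. Introns usually evolve faster than coding loci, so a closer absolute match could be coincidence, whereas better proportions would be worth following up.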